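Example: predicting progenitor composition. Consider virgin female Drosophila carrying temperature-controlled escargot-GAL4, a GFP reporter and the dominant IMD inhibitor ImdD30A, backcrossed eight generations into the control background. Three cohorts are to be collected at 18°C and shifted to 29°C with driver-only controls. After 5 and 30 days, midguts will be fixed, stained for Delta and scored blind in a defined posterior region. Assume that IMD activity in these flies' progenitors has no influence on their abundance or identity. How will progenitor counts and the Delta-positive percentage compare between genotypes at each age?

At 29°C, GAL80ts releases GAL4, switching on GFP and ImdD30A in stem cells and enteroblasts. GFP therefore counts progenitors, while Delta identifies the stem cells among them. ImdD30A lacks the caspase cleavage site needed to pass on the signal, so it blocks a pathway that, by assumption, affects neither measure.

Could a month of overexpression disturb these cells anyway? The protein would have to be toxic or interfere with some other regulator of division. It is a single-residue variant of a normal fly adaptor, with no evident reason to do either, and control progenitors already carry the load of making GAL4 and GFP. One more protein is unlikely to shift counts detectably. Backcrossing and the shared temperature shift remove the more likely sources of difference.

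Progenitor counts and the Delta-positive percentage should thus match between genotypes, within sampling variation, at both 5 and 30 days. The older guts will probably have more progenitors, often in clusters, and more variable Delta staining, but these changes with age should appear equally in both groups.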